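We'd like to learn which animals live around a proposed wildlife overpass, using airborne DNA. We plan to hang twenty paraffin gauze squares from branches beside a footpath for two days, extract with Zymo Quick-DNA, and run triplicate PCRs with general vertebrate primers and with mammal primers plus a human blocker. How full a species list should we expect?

Most people would worry about walkers' DNA swamping the mammals, but your blocker addresses that. I'm more interested in the coating that follows your sample into the lab. Whatever helps a trap retain material can also get in the way of recovering it, and only what is recovered gets counted.

Your paraffin may hamper extraction or PCR, though that mechanism is untested. Expect a short list, perhaps half of what you could get, which would understate the need for the overpass.

Greasiness buys no extra usable DNA here. Dry sterile cotton with DNeasy Blood & Tissue finds roughly twice the taxa, although the evidence is thin and collector size and mounting may explain some of the gap. Change both things, because cotton with Zymo does little better than paraffin. Don't try adhesive plate seals, which give stubborn off-target bands. Hang 7.5 cm cotton squares on clean steel rings, lyse them whole for one hour without bead beating, and elute twice with 50 µL.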